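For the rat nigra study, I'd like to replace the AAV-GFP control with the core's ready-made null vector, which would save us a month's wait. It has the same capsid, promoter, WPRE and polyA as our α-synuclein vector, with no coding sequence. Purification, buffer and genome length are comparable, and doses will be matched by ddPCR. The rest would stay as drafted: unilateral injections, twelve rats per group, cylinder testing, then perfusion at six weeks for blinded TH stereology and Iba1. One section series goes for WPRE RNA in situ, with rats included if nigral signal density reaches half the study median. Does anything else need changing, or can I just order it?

With capsid, purification, buffer and ddPCR dose matched, the null particles should reach and enter nigral cells much as the α-synuclein particles do. Comparable genome length removes the main concern about unequal packaging. The null does not control for protein overexpression in general, but GFP is an imperfect control for that too, since it can itself injure dopamine neurons.

Inside the nucleus, the shared promoter should start transcription from both genomes, but the RNAs may then have different fates. One is an ordinary message that is exported and translated. The other has no intended reading frame and may include whatever filler makes up the genome length, so it could be retained, cryptically spliced or degraded faster. Both carry WPRE, yet equal delivery need not produce equal WPRE RNA.

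That RNA must then be present in surviving cells at six weeks. If α-synuclein kills transduced neurons, their signal disappears with them, and a well injected rat with a severe lesion can resemble a missed injection.

Finally, signal density is compared with half the median of both groups pooled. If the null RNA is much scarcer, correctly injected controls will be discarded while weak α-synuclein injections pass. If it is abundant, the rule could instead remove the most damaged α-synuclein rats. Neither outcome is certain, but with twelve per group, a few selective exclusions could shift the cylinder, TH and Iba1 results, and blinding would not prevent it. Separate group medians would accommodate the difference between transcripts but would still penalize cell loss.

The in situ series only needs to establish that the injection reached the nigra. The location of the signal, supported by the needle track where labeling is faint, can show this with far less dependence on RNA stability or neuronal survival.

Order the null vector, and before surgery replace the density threshold with an anatomical placement criterion scored blind to group.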